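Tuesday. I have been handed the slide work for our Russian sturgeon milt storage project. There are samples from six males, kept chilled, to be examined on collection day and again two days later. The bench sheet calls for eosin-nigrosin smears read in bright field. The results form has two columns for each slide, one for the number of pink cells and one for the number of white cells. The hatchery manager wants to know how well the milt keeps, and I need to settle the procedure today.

I should keep eosin-nigrosin and score the slides in the usual way.

I did pause over using eosin on this species. Plain eosin can swell Russian sturgeon sperm heads, and Diff-Quik does so even after fixation. Cutting the time leaves outlines or tails too faint to trace. If I had to report head shape or head and tail dimensions, I would use Spermac.

But my form asks only for counts by colour. A damaged membrane admits eosin and an intact one excludes it. No length or width enters that result, so there is no size estimate for swelling to inflate. Spermac, which begins by fixing the cells, would not answer this question.

My steps will be these:

1. I will gently mix each sample and take an unfixed aliquot, keeping water out so that I do not activate the sperm.
2. I will combine it with eosin-nigrosin at the bench sheet's ratio and contact time, keeping both the same on the two days.
3. I will spread two thin smears per sample, air-dry them promptly and have the labels coded.
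4. I will count 200 cells per slide under oil immersion, moving systematically across fields. White heads against the dark background count as intact, and wholly or partly pink heads count as damaged.
5. I will calculate the percentage intact as 100 × white / (white + pink), check that the duplicates agree reasonably, and average them.
6. I will subtract each male's starting percentage from his stored percentage and report the mean change with its confidence interval, treating the male as the replicate.

The report will call this membrane integrity and will draw no conclusions about head size or shape. The bench sheet can stay as it is.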